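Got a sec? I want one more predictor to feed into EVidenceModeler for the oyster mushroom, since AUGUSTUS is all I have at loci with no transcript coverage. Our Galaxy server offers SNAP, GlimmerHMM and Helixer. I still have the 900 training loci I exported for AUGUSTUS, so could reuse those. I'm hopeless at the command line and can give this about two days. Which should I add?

Add Helixer. It has a pretrained fungal model, so you won't need your 900 loci, and its different method should complement AUGUSTUS better than another predictor trained on the same genes.

1. Run it in Galaxy on your genome FASTA with the fungi lineage and default settings. Start today, as GPU jobs can queue.
2. Run BUSCO on the predicted proteins and inspect a few loci with good transcript coverage.
3. Add it to EVidenceModeler as an ab initio prediction, weighted equally with AUGUSTUS. The name in the weights file must match column two of the GFF3.
4. Try one scaffold first to confirm that the models are being read.

If Helixer won't run, train SNAP on your 900 loci and give it a lower weight. If Galaxy lets you set the flank length, start at 250 bases per side, since longer flanks cut for AUGUSTUS may lower SNAP's exon accuracy.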